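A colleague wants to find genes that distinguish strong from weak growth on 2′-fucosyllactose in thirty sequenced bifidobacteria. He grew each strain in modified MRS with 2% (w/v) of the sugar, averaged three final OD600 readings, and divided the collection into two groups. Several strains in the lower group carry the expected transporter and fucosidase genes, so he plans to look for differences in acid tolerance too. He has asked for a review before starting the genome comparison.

Measure yield across sugar concentrations before accepting any "weak" label. More 2′-fucosyllactose can give less biomass, and 2% may conceal close to half of a strain's best yield. The gene search would inherit any misplaced labels.

Grow the lower group and a known utilizer at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with matched inocula and medium strength and with lactose and no-sugar controls. Follow biological triplicates for about 72 hours to catch any second growth phase. Locate each peak in blank-corrected final OD and confirm it independently. Record the shortfall, 1 − (OD at 2% / peak OD). Then rescreen the collection near the peaks, using two concentrations because optima may differ, and note which strains switch groups.

The acid tolerance search should wait. A simple acid limit would make yield level off with added sugar, and one concentration cannot show whether it does. The decline itself has thin evidence and no known mechanism, so he cannot just double the low values. The groups must come from new measurements.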